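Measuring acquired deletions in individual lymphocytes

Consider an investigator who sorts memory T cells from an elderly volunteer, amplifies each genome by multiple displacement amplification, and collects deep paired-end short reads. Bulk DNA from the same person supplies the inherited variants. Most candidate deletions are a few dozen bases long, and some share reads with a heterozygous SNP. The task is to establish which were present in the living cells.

Allow one reference-looking read on the haplotype bearing the deletion, while forbidding any deletion read on the other. Ideally, only an amplification chimera would leave reference reads on the affected haplotype. In practice, errors of mapping and clipping create them too, and a flawless-linkage rule misses roughly 30% of genuine deletions.

Apply this test after relabeling reads against the breakpoint consensus, and require two supporting reads. Eliminate germline events and sites uninformative in bulk. Eliminate also those where inverted pairs exceed 40% of supporting pairs or internal heterozygous SNPs average above 10% minor allele fraction.

Leniency must be paired with a threshold for each cell. Let T(c) be the count of candidates with support c, divided by the count of positions with c phaseable reads. Fit a constant true rate plus a decaying error term, k1 + k2·exp(−k3(c−2)), with no negative parameters. Retain calls meeting the lowest threshold at which the error term, summed upward, is under a tenth of summed T(c). Set aside cells that fail to fit or decay.

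Verify the allowance on known, phaseable germline heterozygous deletions, and repeat that check whenever depth or chemistry changes.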